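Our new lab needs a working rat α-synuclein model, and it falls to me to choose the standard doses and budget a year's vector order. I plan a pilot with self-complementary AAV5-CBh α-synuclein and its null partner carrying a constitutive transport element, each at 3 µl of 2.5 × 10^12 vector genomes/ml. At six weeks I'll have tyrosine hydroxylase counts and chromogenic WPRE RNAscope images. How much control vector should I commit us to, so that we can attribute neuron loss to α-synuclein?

That attribution depends on comparable delivery, and my images will tempt me to overorder. I should expect roughly 60% loss of nigral tyrosine hydroxylase-positive neurons with α-synuclein and almost none with the null. The null will also stain less, making it look as though those neurons survived through underdosing. But it stays paler even at 1.5 times the dose, and why is still unexplained. That larger dose also comes with some gliosis, though I can't say it is more than a matched dose produces.

Before ordering, I'll match both stocks by droplet digital PCR and see that replicate dilutions give the same titer. In the pilot sections I'll judge whether signal spans the nigra. A low-potency lot might pass that test, so I'll add a few rats for tissue vector DNA and WPRE staining before cell loss begins.

If the null leaves less DNA, I'll hold the order while we examine the lot and our surgery. If DNA is equal, I'll write equal doses into the protocol and budget accordingly, however pale the controls look.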